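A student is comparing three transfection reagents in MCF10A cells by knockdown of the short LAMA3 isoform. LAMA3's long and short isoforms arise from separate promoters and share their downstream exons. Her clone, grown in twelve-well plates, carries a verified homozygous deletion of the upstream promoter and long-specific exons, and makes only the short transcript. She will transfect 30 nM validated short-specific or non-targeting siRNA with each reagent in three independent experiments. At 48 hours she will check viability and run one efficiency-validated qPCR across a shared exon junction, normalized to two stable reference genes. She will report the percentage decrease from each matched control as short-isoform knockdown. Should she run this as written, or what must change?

A shared exon junction reports every transcript that contains it, so in ordinary MCF10A cells any untouched long isoform would dilute the apparent knockdown. Here, though, the upstream promoter and long-specific exons are deleted on both alleles, and the clone makes only the short transcript. The shared amplicon therefore measures exactly what she intends, and isoform-specific primers would add nothing.

A decrease could also come from the reagent itself, through stress or altered cell density changing laminin expression. Each reagent has its own non-targeting control at the same siRNA concentration, so those effects appear on both sides of the comparison. The viability check will expose a reagent that achieves delivery at the cost of killing cells, while two stable reference genes handle differences in RNA input.

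An apparent lack of knockdown could reflect a poor siRNA, a poor assay or bad timing rather than poor delivery. However, the siRNA and amplification efficiency are both validated, and 30 nM for 48 hours is a reasonable condition for an mRNA readout. Persistent laminin protein in the matrix has no bearing on that measurement. The deletion might alter baseline output from the short promoter, but all three reagents are tested in the same clone against matched controls, so this would not favour one. Three independent experiments should reveal differences large enough to matter when choosing a reagent.

She should run it as written. I am confident that, in this clone, the percentage decrease from each matched control is a valid measure of short-isoform knockdown.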